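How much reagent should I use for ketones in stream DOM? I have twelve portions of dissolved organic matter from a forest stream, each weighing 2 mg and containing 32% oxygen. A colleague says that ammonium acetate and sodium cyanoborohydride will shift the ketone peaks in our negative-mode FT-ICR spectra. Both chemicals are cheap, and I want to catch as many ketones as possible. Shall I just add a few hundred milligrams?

Start with 30.8 mg of ammonium acetate and 5.0 mg of cyanoborohydride per portion, and bracket that dose. These amounts are 10 and 2 equivalents of your oxygen, which comes to 2 × 0.32 / 16 = 0.04 mmol.

Piling in reagent can hide the ketones you want to catch. At five times this dose, the nitrogen-containing signal may fall by about half, leaving a spectrum that looks underdosed. Nobody knows why, and this has not been established across materials.

Spend eight portions on duplicates with no reagent, one fifth of the dose, the full dose and five times the dose. Dissolve each in 1 mL of anhydrous methanol under argon, add the acetate, and wait 30 minutes before adding the hydride. After 48 hours at room temperature, evaporate, take up at pH 2 in a hood because of hydrogen cyanide, and run solid-phase extraction.

The winning dose gives both the largest nitrogen-containing signal share and the most extracted nitrogen. Reaction will still be incomplete. Your spare portions can go for a week at that dose, trading carbon recovery for conversion.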